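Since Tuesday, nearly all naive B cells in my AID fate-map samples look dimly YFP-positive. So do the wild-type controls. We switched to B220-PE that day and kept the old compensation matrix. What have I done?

You're almost certainly seeing B220-PE spilling into the YFP detector, which the old matrix doesn't correct. The short-wavelength edge of PE's emission can pass through a YFP filter, and because every naive B cell carries plenty of B220, the whole population shifts. Your wild-type cells have no YFP, so this isn't Cre activity.

To confirm it, run wild-type cells unstained and with B220-PE alone, then plot PE against YFP. The apparent YFP should rise with PE brightness and disappear without the antibody.

Make a new matrix with single-color controls for the whole panel. Use the same B220-PE on wild-type splenocytes and unstained reporter cells for YFP. Peyer's patches are a handy source of bright YFP cells. When compensation is right, PE-positive and PE-negative lymphocytes in the wild-type sample will have matching YFP medians.

Your data since Tuesday should be recoverable. Record the new controls at the voltages you used for those runs, apply the new matrix to the saved files, and reset the YFP gate on fully stained wild-type cells.

If the negatives are centered but still too broad, titrate the PE down or move B220 to a distant color such as APC. If PE alone doesn't reproduce the shift, check whether the YFP voltage, filter or fixation also changed on Tuesday.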